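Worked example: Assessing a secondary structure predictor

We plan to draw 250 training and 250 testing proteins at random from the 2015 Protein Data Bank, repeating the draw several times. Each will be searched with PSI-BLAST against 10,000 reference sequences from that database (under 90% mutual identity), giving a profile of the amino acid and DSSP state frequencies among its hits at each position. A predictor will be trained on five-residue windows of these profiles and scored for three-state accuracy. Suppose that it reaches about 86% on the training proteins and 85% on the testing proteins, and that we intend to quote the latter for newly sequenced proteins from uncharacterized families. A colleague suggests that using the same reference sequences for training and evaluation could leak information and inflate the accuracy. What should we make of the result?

Suppose I quoted 85%, and the predictor then did badly on new families, although training and testing had agreed in every draw. What could both sets have shared that the new proteins lack?

I'd first consider the colleague's suggestion. Using one reference database for both is normal, since it is a fixed resource that will also be there in use. Sharing it doesn't by itself fit the model to the test answers, and the one-point gap gives little sign of overfitting. Splitting the references into two random halves would probably leave the accuracy high.

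What worries me is what the profiles contain. They include the DSSP states of the hits, which are the very labels I'm predicting, read from solved relatives. The Protein Data Bank is highly redundant, so a randomly drawn protein will often have a close homologue among 10,000 references, and sometimes itself. The 90% limit applies only among the references, and even homologues at 30% identity share most of their secondary structure. The predictor can do well simply by copying the commonest state at the central position. Training and testing proteins enjoy this equally, so their agreement can't expose it.

For this to be harmless, most test proteins would have to lack structural relatives, which is very unlikely in a random draw. A protein from an uncharacterized family will usually have no real hits in this database, leaving little beyond five residues of its own sequence. That supports roughly 60–65% accuracy, and a model trained to rely on the DSSP columns could do worse.

I would treat 85% as the accuracy for proteins that mostly have solved homologues, and I wouldn't quote it for new families. I'd hold out whole families, remove their detectable homologues from both the training and reference sets, retrain with similarly deprived profiles, and quote that result, expecting it to be roughly twenty points lower.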